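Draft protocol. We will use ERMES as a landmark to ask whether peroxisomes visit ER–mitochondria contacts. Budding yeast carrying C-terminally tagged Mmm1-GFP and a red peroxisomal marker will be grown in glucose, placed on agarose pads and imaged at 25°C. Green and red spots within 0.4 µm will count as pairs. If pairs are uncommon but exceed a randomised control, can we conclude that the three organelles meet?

Comments. The landmark is recognised by a proxy alone. A proxy that usually accompanies something can also turn up without it, and those cases swell the count however often the measurement is repeated. In PCR typing of Listeria, strains that have lost or gained marker genes give the bands of serotype 1/2b without belonging to it, and it takes an independent method to expose them.

Here a green spot is taken to imply a mitochondrion that is never seen. A peroxisome beside ER alone could be scored as a three-way junction, and with pairs uncommon, a few such errors would matter.

Tagged Mmm1 forms unexplained foci, away from mitochondria and without other ERMES subunits, in about a quarter of cells, even in cultures with normal growth and counts. As drafted, the result would show only proximity to Mmm1 foci. Amend it as follows.

1. Move the tag to the C terminus of endogenous Mdm34 or Mdm12.
2. Add a mitochondrial matrix marker in a third colour.
3. Image whole cells in 0.2–0.3 µm steps.
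4. Keep foci adjacent to mitochondria in single slices, and use only these for pairing and randomisation.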